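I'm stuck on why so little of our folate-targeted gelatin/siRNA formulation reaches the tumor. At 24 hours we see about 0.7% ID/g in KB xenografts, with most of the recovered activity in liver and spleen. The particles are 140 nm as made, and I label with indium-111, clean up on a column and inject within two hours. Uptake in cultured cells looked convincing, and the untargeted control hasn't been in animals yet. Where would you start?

I'd start by sizing the labeled material you actually inject, after the column and a two-hour wait, and checking its stability in serum. Your 140 nm predates labeling, and pH or salt changes can aggregate gelatin, as may the column cleanup itself. If it has grown, size after each step and try eluting in 5% glucose. If large aggregates sit alongside an unchanged main peak, try a 0.22 µm PVDF filter and dose from the filtrate. Recheck size and recovery, since some 140 nm particles may be retained too. Early lung uptake would also point to aggregates.

If size holds, rapid clearance by liver and spleen macrophages is my best bet. Around 0.7% ID/g is common for such particles, and folate only helps once they reach the tumor. Take blood at 5 minutes and 1, 4 and 24 hours. If most activity disappears within an hour, add 2 to 5 kDa PEG, aim for nearly neutral particles around 100 nm or smaller, and put folate on only a few percent of the PEG tips, since too much increases liver uptake.

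Check the label with serum and EDTA challenges too, separating by size exclusion, because released indium binds transferrin and can mislead you. It also tracks only the component carrying the chelator.

Check the diet now, as standard chow supplies enough folate to compete for the receptor. Use folate-deficient chow for two to three weeks, then compare targeted, untargeted and folate-blocked groups of four or five mice. If circulation is good but all three match, look at folate accessibility and tumor receptor expression.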